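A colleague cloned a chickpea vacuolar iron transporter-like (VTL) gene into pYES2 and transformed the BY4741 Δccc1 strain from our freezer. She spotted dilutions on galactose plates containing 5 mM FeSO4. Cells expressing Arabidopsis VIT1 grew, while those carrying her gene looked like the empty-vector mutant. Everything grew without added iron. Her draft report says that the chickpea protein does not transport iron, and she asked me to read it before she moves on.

Most of us would pick a few more transformants and spot them again. However, every new colony would still be BY4741, and the strain itself may be hiding the activity. A plant VTL can give no rescue in BY4741 Δccc1 yet restore some growth in Δccc1 of DY150, a W303 derivative. Her VIT1 control does not guarantee that a weaker rescue would show.

Before changing anything else, she should request DY150 Δccc1 and its parent. The mutant should receive her plasmid, empty vector, VIT1 and ideally a VTL known to complement, each separately. The parent gets empty vector. She should spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. Provided the controls separate clearly, growth above the empty-vector mutant counts as rescue, even if it falls short of wild type.

The evidence for this strain effect is thin and its cause is unknown, so the retest may also be negative. For now, her report should read: "The gene did not complement in BY4741. This is inconclusive, because VTL complementation can depend on strain background."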